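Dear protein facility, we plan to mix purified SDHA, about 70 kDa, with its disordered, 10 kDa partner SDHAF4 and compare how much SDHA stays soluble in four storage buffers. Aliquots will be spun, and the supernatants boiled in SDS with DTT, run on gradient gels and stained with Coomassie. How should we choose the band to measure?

Picking a band by size is risky whenever something else in the mixture can travel the same distance. On sucrose gradients, for instance, a particle from vancomycin-treated bacteria, possibly a product of lysis, can be taken for a ribosome precursor.

On native gels, SDHAF4 can form an oligomer that runs with free SDHA near 100 kDa, and can shift bound SDHA to about 150 kDa. Accounts vary, so native-gel users should check with purified components and complexes.

Both effects require proteins to remain associated, however, and boiling in SDS and DTT takes them apart. Your SDHAF4 will collapse to one small band, far below SDHA.

An ordinary molecular weight ladder is enough. Load equal volumes within the stain's linear range, take the band near 70 kDa as SDHA, subtract the background and compare your buffers.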